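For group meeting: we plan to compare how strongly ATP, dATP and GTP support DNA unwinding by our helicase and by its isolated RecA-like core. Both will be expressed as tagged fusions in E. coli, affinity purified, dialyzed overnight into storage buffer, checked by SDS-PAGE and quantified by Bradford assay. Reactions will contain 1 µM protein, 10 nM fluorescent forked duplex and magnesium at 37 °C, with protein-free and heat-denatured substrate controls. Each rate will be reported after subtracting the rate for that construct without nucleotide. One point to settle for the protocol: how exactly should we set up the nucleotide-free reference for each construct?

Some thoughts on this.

The subtraction assumes that a reaction with no added nucleotide contains none. Both constructs, however, come from cytoplasm containing millimolar ATP, and both carry the nucleotide-binding fold. Affinity washing and dialysis remove free nucleotide efficiently, but tightly bound or sequestered nucleotide can travel with the protein. Neither SDS-PAGE nor Bradford would reveal it.

The concentrations make this relevant. With 1 µM protein and 10 nM duplex, even ten percent occupancy supplies ten nucleotides per DNA molecule. Much of that may already be ADP, and a helicase needing many turnovers would gain little, but surviving ATP could support some opening of a short fork. The full protein and the core may also retain different amounts. Subtraction would then remove real nucleotide-driven activity unequally, while the protein-free and denatured controls would look normal.

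Other sources of signal include duplex destabilization by excess bound protein and trace nuclease activity. These belong in the background and should largely subtract, provided conditions match. Magnesium is the likely mismatch, because added triphosphate chelates it and leaves the reference with more free ion, altering both duplex stability and enzyme activity.

Carryover is a plausible risk rather than a certainty, but simple omission of nucleotide cannot exclude it. The reference should therefore be made from deliberately depleted protein. Incubate each construct with apyrase and its required divalent cation, then remove the apyrase completely by recapturing the tagged protein and exchanging the buffer. Use that same requantified stock for the reference and for the ATP, dATP and GTP reactions, confirming depletion by a luciferase assay on a denatured aliquot. Add each nucleotide with equimolar magnesium on top of a fixed background concentration, and give the reference that background magnesium with nucleotide vehicle alone. The rate from this reaction is the one to subtract for each construct.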